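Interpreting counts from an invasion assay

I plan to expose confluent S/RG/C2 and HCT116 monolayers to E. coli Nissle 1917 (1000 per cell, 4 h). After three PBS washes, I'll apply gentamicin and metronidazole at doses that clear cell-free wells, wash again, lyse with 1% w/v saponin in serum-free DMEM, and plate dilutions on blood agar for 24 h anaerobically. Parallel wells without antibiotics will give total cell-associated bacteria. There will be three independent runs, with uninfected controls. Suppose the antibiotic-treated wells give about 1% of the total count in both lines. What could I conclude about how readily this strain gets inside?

A colony in this assay represents a bacterium, or a clump, that stayed through the washes, survived treatment and lysis, and grew on the plate. Its location is inferred from its protection against antibiotics.

Saponin could hide bacteria if it killed them during lysis. However, it permeabilises mammalian membranes mainly by binding cholesterol, which E. coli lacks, and the outer membrane of this gut organism tolerates detergents such as bile salts. Both sets of wells also receive the same lysis, so any equal loss cancels in the ratio. To turn a true 10% into 1%, saponin would have to reduce recovery of internalised bacteria tenfold more than that of attached ones. That is implausible during a brief exposure to 1% saponin.

Surviving extracellular bacteria could give the opposite error. If nothing entered the cells, the treated wells should resemble the cleared cell-free wells, apart from any bacteria sheltered in clumps or beneath the monolayer. Nissle is susceptible to gentamicin, which does the useful killing here, and an effective exposure normally reduces counts by several orders of magnitude. Explaining the whole result would require one attached bacterium in a hundred to escape. Some sheltering is possible at this heavy inoculum, but with washed, intact monolayers and demonstrated killing, it is more likely to contribute to the count than to explain all of it.

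The reasonable conclusion is that Nissle enters both lines at a low level, with about one in a hundred recoverable cell-associated bacteria protected and the great majority remaining outside. This is a fraction of associated bacteria, so the fraction of the inoculum must be calculated separately, and equal percentages need not mean equal numbers per cell. The result reflects entry and short-term survival under these conditions, and does not by itself imply an active invasion mechanism.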